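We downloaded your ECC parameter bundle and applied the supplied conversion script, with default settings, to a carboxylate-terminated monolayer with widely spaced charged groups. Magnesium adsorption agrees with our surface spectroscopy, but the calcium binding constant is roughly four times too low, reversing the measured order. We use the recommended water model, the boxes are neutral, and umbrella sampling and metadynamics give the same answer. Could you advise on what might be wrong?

The most likely problem is that the conversion applied one scaling factor to both metals. A factor of 0.8 can describe magnesium well yet underbind calcium to carboxylate, probably because calcium retains more of its charge when coordinated by oxygen. A factor of four is only about 3.4 kJ/mol, roughly the error this can produce at a single carboxylate. Agreement between your two methods makes calcium sampling an unlikely cause.

First inspect the processed topology, as I can't tell from your description what the defaults did to your monolayer. Custom residue or atom names can escape a conversion, and a neutral box doesn't prove it worked. With a scaling factor of 0.8, each carboxylate unit should total −0.8 and each cation +1.6. Check that any intended oxygen types and pair corrections were applied, and remove any calcium NBFIX inherited from the full-charge force field, which would weaken binding twice.

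The quickest discriminating test is then each metal with acetate in water, using the same carboxylate parameters. Your widely spaced groups make this a reasonable stand-in. Both metals have similar log K values, roughly 0.5 to 1.2 depending on the source. Calculate yours with and without solvent-shared pairs, since measurements may count both.

If calcium is low there too, keep magnesium as it is and try 0.85 for the calcium system, giving +1.7 on calcium and −0.85 per carboxylate, with counterions adjusted for neutrality. This is a starting value for acetate in SPC/E water, so confirm it with your parameters and check that the distance from calcium to oxygen stays near 0.23 nm. If both metals must share one box, instead reduce the pair-specific Lennard-Jones distance between calcium and carboxylate oxygen in steps of about 1 percent until acetate agrees. This preserves calcium hydration and your magnesium result. Then rerun the monolayer without further adjustment, so that your spectroscopy remains an independent test.

If acetate is already right, check how the surface constants are compared. Your spectra may respond mainly to contact pairs, and a fitted constant may include the surface potential and a different degree of deprotonation, so match those definitions and conditions. Any remaining gap could reflect ECC's assumption of uniform electronic screening, particularly near air or a metal substrate. In that case, try a polarisable model or a surface-specific calcium correction, clearly reported as fitted.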